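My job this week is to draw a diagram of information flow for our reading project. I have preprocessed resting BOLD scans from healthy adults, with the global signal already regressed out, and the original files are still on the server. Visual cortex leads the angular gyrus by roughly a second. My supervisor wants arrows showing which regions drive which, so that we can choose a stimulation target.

I cannot draw that arrow yet. The lead most likely reflects faster local hemodynamics, more than traveling blood or neural signaling. Synchronous input produces similar lags, and network signals carry them too, so global regression was insufficient.

From the original files, I will estimate each region's best-correlating lag against the gray matter mean, advance its time course by that amount, and reassess direction. This correction is approximate. Because labs report mixed results, I will also check whether a wide-field checkerboard reproduces the resting lag pattern in visual cortex.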